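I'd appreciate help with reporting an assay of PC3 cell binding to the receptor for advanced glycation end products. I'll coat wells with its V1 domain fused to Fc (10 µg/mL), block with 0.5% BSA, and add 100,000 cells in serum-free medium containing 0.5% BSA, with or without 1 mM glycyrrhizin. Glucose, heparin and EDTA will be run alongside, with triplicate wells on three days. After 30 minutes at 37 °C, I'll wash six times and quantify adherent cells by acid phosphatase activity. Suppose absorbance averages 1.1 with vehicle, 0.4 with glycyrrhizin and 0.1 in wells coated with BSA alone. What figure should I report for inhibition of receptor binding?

The calculation assumes that the BSA wells represent background in both conditions. They lack Fc as well as V1, so any attachment to Fc is counted as receptor-dependent. PC3 cells are epithelial and are not expected to bind appreciably through Fc receptors, making this a small concern that an Fc-only coating would settle. Glycyrrhizin might also lower the background itself, but even removing it entirely would only move the estimate from 70% to 60%, and part of that 0.1 is reagent absorbance that cannot change.

The comparison also assumes equal signal per attached cell. Direct phosphatase inhibition is unlikely to explain the result, because six washes remove free compound before the substrate is added. Membrane damage would survive washing, and glycyrrhizin is an amphiphilic saponin. However, it is only weakly lytic, exposure lasts just 30 minutes, and albumin binds some of it. Damage would have to eliminate roughly two thirds of the cells or their enzyme, which is unlikely under these conditions.

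A subtler effect on adhesion in general is harder to exclude at 1 mM, and glucose, heparin and EDTA do not test it. Treated and untreated cells plated on fibronectin would do so, while also checking for cell damage and loss of readout. This matters for claiming a selective mechanism, although the measured reduction in attachment stands either way.

The figure to report is 70%, calculated as 100 × (1.1 − 0.4)/(1.1 − 0.1), rather than the uncorrected 64%. It should be worded as "1 mM glycyrrhizin reduced PC3 adhesion to immobilised RAGE V1–Fc by 70% after subtraction of BSA background", with variation calculated across the three days. It describes cells retained after washing and should not be read as 70% receptor occupancy.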